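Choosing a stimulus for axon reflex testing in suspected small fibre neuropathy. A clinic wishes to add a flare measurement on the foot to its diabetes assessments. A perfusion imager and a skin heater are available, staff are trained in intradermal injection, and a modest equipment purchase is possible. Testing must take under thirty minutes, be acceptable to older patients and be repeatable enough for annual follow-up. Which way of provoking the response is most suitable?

Local heating, followed by imaging of the flare area, is the best fit. It is needle-free, uses the existing equipment, depends little on operator skill and has been studied on the diabetic foot as the LDIflare test. The short protocol suits the time limit, provided the heater is designed to reach 47 °C.

1. Inspect the foot and check its circulation. Do not heat broken, fragile, oedematous or significantly ischaemic skin.
2. Rest the patient for ten to fifteen minutes in a room at about 24 °C, warming the foot to a consistent 30 to 32 °C, since cold skin shrinks the flare.
3. Take a baseline image of the dorsum, 2 to 3 cm proximal to the first web space.
4. Heat at 44 °C for two minutes, 46 °C for one and 47 °C for three. Use a calibrated probe and a timed cutoff, because these patients may not feel a burn.
5. Remove the probe, image immediately and check the skin.
6. Measure flare area above a predefined threshold. Record perfusion under the probe separately, as a weak response there suggests that vascular disease is contributing to a small flare.

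Histamine iontophoresis is the best alternative, and the purchase to make if the heater stops at 44 °C or many patients have insensate feet. Typical settings are 1% histamine at the anode and 0.5 to 1 mA for 20 seconds, with imaging over ten minutes. It causes brief itch, and antihistamines must be withheld. Heating at 44 °C for twenty minutes also works, but overruns the slot once acclimatisation is included. Intradermal histamine gives a strong flare, but adds injection variability and punctures a vulnerable foot.

Before starting annual follow-up, test about fifteen patients twice to establish how much change exceeds measurement noise, and collect age-matched reference values, because flares decline with age. Photograph the probe position so that next year's test uses the same spot.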